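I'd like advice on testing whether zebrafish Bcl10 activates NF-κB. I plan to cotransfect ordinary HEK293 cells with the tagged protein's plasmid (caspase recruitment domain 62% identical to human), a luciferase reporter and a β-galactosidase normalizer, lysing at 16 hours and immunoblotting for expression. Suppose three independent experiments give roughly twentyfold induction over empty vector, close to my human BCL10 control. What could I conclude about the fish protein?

Your luciferase signal reports transcription from an NF-κB-responsive promoter, so the first question is what else could raise it. Transfection stress, a general effect on transcription or a falling β-galactosidase denominator could all contribute. However, empty vector shares the transfection, and the normalizer absorbs most general effects. An inactive protein should leave you near baseline, and a twentyfold artefact would need something drastic, such as a collapse in β-galactosidase that you would see in the raw readings. That is unlikely at 16 hours.

The other consideration is that HEK293 cells contain their own BCL10, MALT1 and downstream machinery. Bcl10 signals by assembling filaments through its caspase recruitment domain, and at 62% identity the fish protein might recruit some human BCL10. Overexpression also drives assembly without an upstream stimulus. Neither makes the activation false, because the fish protein would still be initiating it through a specific signalling interaction. Endogenous BCL10 would matter if you claimed that the fish protein can replace it, which would need a test in BCL10-deficient cells.

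You could conclude that zebrafish Bcl10 activates NF-κB when overexpressed in human cells, about as strongly as human BCL10 under these conditions, which supports conserved signalling function. Similar induction doesn't establish equal potency per molecule, since expression may differ and the reporter may saturate, and its role in the fish remains a separate question. A reporter with mutated κB sites or a recruitment-domain mutant would add detail, but your result would support the basic conclusion as it stands.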